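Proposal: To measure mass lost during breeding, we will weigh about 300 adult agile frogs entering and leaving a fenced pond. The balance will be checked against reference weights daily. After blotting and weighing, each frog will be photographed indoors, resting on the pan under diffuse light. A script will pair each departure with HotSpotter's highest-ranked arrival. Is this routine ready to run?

Review: Balance drift is the obvious concern over a whole season, but the daily reference weights cover that.

I am less comfortable with letting one similarity score decide which records belong together. A matcher cannot tell a permanent mark from a dark spot made by lighting, and it cannot use a mark that is out of sight. Two different subjects may then share accidental features while two views of one subject share too few real ones.

A blotted frog still has gloss, and its muscles and bumpy skin throw shadows even in soft light. Resting on the pan, it also folds away much of its leg pattern. Your script would sometimes subtract one frog's mass from another's, inflating the variation and perhaps producing animals that seem to gain weight by breeding.

Before starting, move the photograph into water and standardise the pose. Submersion removes most of the misleading features, and holding the legs exposes the real ones consistently. Weigh first, then rinse the frog in a separate bath. Have an assistant take it by the ankles and lower it briefly, back upwards, into a plain container with just enough clean water to cover it. Draw the legs gently rearwards without twisting or fully extending them, keeping fingers off the shank markings. Block direct light, turn off the flash, and photograph the whole animal squarely once the surface is still.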